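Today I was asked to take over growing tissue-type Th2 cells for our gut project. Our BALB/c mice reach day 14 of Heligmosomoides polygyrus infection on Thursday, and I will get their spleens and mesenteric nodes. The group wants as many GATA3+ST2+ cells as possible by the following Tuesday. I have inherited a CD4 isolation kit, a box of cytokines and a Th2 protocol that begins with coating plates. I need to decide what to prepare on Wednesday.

Do these cells need activating? The worms have already done that, so I only have to supply the tissue cue. Anti-CD3/CD28 would cost me ST2+ cells in both percentage and total, even alongside IL-33. I will coat only a control well.

The main culture gets five days on uncoated plastic at 0.5 million CD4+ cells/mL, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. IL-4 and anti-IFN-γ can stay in the box. If I try TSLP for extra yield, IL-25 must go in too, each at 25 ng/mL.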